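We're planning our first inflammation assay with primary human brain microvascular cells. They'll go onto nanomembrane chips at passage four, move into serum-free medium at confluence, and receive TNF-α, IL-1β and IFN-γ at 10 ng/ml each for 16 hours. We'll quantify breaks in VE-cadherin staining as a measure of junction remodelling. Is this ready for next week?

You are counting on the cells tolerating a particular dose, duration and medium, and nothing in the plan establishes that. Past its tolerated range, a selective treatment becomes broadly destructive while its results keep their selective label. Streptozotocin, for example, picks off insulin-producing cells in cultured pancreatic islets, yet a little more kills their neighbours too, by an unresolved route. For you, every detached cell would leave a broken outline and inflate the remodelling score.

My suspicion comes from stem-cell-derived EECM-BMEC-like monolayers on such chips. Without serum, they lose cells overnight at 50 to 100 pg/ml of each cytokine, a hundredth of your dose or less. Even 25 pg/ml disrupts most barriers, while 10 suffices for activation. Primary cells could be hardier, so use next week to find out. Compare untreated chips with 1, 10, 25, 50 and 100 pg/ml and your planned dose. View the whole membrane before fixing, count nuclei afterwards, and score remodelling only at doses that preserve coverage.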